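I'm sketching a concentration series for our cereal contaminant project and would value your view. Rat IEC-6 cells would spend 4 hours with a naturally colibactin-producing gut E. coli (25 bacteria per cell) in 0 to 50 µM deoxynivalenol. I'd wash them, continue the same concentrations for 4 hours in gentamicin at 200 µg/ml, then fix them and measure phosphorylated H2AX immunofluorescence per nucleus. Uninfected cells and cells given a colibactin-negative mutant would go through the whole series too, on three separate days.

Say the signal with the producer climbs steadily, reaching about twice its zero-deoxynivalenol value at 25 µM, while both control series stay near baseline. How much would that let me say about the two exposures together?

This infection and gentamicin assay was established largely on transformed lines such as HeLa. It relies on cells that stay attached, do not readily enter apoptosis and keep replicating, since colibactin crosslinks produce much of their γH2AX signal when replication forks meet them. IEC-6 cells are untransformed and contact inhibited, but subconfluent cultures adhere and divide well. Deoxynivalenol inhibits translation and can slow replication, although that would more likely blunt your increase than create it.

Apoptosis deserves a thought, because it produces intense γH2AX staining and a small fraction of very bright nuclei could double a mean. However, your flat controls show that deoxynivalenol does not cause this alone or with ordinary bacterial contact. Any extra death would have to be specific to the combination, which is still an interaction. Your images will show whether the rise is spread across intact nuclei or confined to condensed, fragmented ones.

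Deoxynivalenol might also raise the colibactin dose by changing bacterial growth or attachment. That would probably require something like a doubling of exposure, which is unlikely through growth, since its target is the eukaryotic ribosome. Counts of total and adherent bacteria at four hours would help if you later pursue the mechanism.

You could therefore say that deoxynivalenol potentiates the colibactin-dependent γH2AX response in IEC-6 cells in a concentration-dependent way, about twofold at 25 µM. Provided the producer alone is clearly above baseline, this supports enhanced genotoxic stress, and the effect is more than additive because deoxynivalenol contributes almost nothing by itself. It would not tell you whether more lesions form, repair slows or signalling per lesion increases, nor whether the same happens at dietary exposures in an intact gut. The design supports that cellular conclusion as it stands.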